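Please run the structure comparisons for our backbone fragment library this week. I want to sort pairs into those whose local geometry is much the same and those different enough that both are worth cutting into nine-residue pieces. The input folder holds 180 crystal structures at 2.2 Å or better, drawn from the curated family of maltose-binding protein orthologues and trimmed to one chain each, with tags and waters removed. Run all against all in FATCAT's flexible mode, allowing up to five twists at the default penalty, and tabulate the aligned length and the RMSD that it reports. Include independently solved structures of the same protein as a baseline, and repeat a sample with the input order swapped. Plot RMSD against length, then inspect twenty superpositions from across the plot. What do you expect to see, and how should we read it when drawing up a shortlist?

Maltose-binding proteins close two domains around their ligand, so these 180 structures probably mix open and closed forms. A rigid comparison would separate those by several ångströms, whereas flexible FATCAT can twist at the hinge and report the RMSD after fitting the blocks separately. Open and closed copies may therefore look nearly identical. That would mislead a survey of conformational states, but it suits this library, because a nine-residue piece keeps its shape when its whole domain swings.

I expect repeat structures to align over nearly their full length, roughly 370 residues, mostly below 1 Å. Close orthologues should lie nearby, with distant ones spreading towards perhaps 2 to 3 Å and shorter alignments, although those numbers are estimates. Modest hinge movements may not earn a twist at the default penalty and could inflate some values, but the same-protein baseline should show how much.

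There is a risk that a low RMSD conceals divergent loops by leaving them unaligned, which is why the length axis matters. A few altered windows at the hinge could also disappear into the average, but they are a small share of each chain, and this is a coarse choice of which structures to cut. Coordinate error should be modest at 2.2 Å or better, tags and extra chains are already gone, and the swapped runs will reveal any order dependence. The twenty superpositions should show whether the spread reflects real local differences.

I will run the comparisons as specified. Pairs with nearly complete alignments and RMSDs within the same-protein range will count as largely redundant, even when one is open and the other closed. Pairs clearly above that range, or with substantially shorter alignments than their chain lengths allow, will go on the shortlist, with the inspected superpositions guiding where the boundary falls.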